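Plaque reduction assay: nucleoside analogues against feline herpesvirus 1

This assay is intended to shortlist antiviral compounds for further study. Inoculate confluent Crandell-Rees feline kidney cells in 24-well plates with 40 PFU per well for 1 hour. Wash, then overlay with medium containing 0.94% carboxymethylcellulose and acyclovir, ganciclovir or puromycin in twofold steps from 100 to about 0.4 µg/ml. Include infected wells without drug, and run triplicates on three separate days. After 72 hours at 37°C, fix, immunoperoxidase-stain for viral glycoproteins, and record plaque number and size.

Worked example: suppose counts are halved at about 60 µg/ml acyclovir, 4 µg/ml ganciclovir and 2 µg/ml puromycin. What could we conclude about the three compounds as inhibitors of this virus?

I want to start with why plaque reduction works. It suits selective antivirals, which leave the monolayer healthy, so that a missing plaque means a blocked virus. Do all three compounds have that property?

Acyclovir and ganciclovir plausibly do, because their activation depends largely on a viral kinase and their triphosphates favour the viral polymerase. Could toxicity still explain their numbers? Ganciclovir would have to damage confluent cells at 4 µg/ml, which is unlikely. I am less sure at 60 µg/ml acyclovir, but weak activity fits its poor activation by this virus.

Puromycin is a nucleoside analogue structurally, but it mimics aminoacyl-tRNA and terminates translation on host ribosomes, with no viral activation required. Roughly 1 to 10 µg/ml is routinely used to kill mammalian cells within a few days, so 2 µg/ml for 72 hours is squarely in the damaging range. Poisoned cells would produce fewer and smaller stained plaques, even while still attached. The drug-free infected wells cannot reveal this, and I would expect the higher doses to strip the monolayer.

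I would conclude that ganciclovir is the best candidate, about fifteen times as potent by mass as the weakly active acyclovir. Puromycin's apparent lead most likely reflects host toxicity and is no evidence of selective antiviral activity. Before shortlisting, I would run the same dilutions on uninfected confluent cells for 72 hours, measure viability, and divide each half-toxic concentration by its plaque-halving concentration. I expect a ratio near one for puromycin and a comfortable margin for ganciclovir.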